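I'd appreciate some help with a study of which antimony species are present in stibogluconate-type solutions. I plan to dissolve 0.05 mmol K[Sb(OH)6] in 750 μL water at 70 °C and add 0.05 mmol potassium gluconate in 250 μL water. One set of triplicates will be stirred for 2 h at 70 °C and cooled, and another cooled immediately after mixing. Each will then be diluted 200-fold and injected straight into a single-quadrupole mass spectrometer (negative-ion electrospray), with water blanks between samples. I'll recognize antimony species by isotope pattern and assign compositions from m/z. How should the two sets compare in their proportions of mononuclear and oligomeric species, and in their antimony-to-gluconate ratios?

The spectrometer counts gas-phase ions that survive droplet evaporation and source collisions. Isotope patterns give their antimony count, but not where they formed.

Antimony(V) exchanges ligands slowly near neutral pH, so heating should increase true chelation, and prompt dilution should largely preserve it. However, even at 250 µM, shrinking droplets concentrate antimonate, gluconate and potassium together. These readily cluster, and loss of water can make a cluster identical in mass to a chelate or an oxo-bridged oligomer. Fragmentation can also strip ligand and raise the apparent antimony-to-gluconate ratio. Minor source chemistry could produce all the oligomer peaks, so even a solution without oligomers could appear to contain them. Water blanks test only carryover.

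The immediately cooled set is also an imperfect zero, because it was mixed hot.

The likeliest result is broadly similar families of mononuclear and oligomeric ions, with overlapping antimony-to-gluconate ratios, in both sets. Heating may strengthen the 1:1 complex signals, but neither peak proportions nor compositions can be taken as solution speciation. Separately diluted reagents should be mixed cold just before injection, and the dilution and cone voltage varied, to expose source products. NMR of the undiluted mixtures, including diffusion measurements, should establish what heating really changes.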